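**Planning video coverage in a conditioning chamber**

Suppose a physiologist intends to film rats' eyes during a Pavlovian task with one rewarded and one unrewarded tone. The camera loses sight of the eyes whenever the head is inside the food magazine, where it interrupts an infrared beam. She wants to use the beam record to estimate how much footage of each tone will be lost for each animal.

Magazine time needs care when it stands in for learning. Some rats distinguish cues by entering more often or sooner while spending nearly equal time inside, so a judgment about who has learned calls for entries, time and latency together.

The physiologist, however, wants the duration itself. A second in the magazine costs a second of footage, whatever the rat knows about the tones. Mixing in counts or latency would only obscure that quantity.

The ordinary calculation therefore applies. Pair each beam interruption with its release, trim the intervals to the tone's onset and offset, and add their lengths. Then calculate, for each rat and tone:

Percent footage lost = 100 × seconds in magazine ÷ total seconds of tone.

Multiplying the hidden seconds by the frame rate gives the number of lost frames. A few clips viewed against the beam record will confirm that the clocks agree. The tones are kept separate because the rewarded one will usually lose more footage. She should budget her recordings from magazine time alone.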